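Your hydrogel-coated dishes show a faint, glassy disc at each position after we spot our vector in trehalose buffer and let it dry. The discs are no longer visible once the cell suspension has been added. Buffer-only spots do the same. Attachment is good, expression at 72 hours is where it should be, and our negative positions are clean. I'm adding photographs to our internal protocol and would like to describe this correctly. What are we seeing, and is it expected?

You're seeing dried trehalose, and yes, it's expected. As each droplet dries, the sugar forms a clear, amorphous solid known as a glass, which helps protect the vector during drying. It dissolves readily when you add the cell suspension, so the disc disappears.

The buffer-only spots show that the discs don't depend on the vector, and your good attachment, expected expression and clean negatives give no reason to change anything.

For the protocol, you could write: "After drying, a faint, transparent, glassy disc is visible at each printed position, including buffer-only controls. This is dried trehalose buffer, which dissolves when the cell suspension is added. Its disappearance is normal and does not indicate loss of the vector or damage to the coating."

I'd include these photographs:

1. Show the whole dried array against a dark background, lit from a low angle, as faint discs show best that way. Keep the lid on to maintain sterility and containment, or use a spare buffer-only dish if glare is a problem.
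2. Add a close view of a vector spot beside a buffer-only spot, using phase contrast or a partly closed condenser aperture, with a scale bar.
3. Show the same field just after seeding and again at 72 hours, so that readers can connect the discs with the eventual expression pattern.

Mark the dish's orientation before seeding, because the discs won't be there to guide you afterwards. Take the dry photographs promptly, too, since trehalose glass absorbs moisture and can soften or crystallise in humid air. Recording drying time and room humidity will make later batches easier to compare.

The discs also make a handy check for missing or merged spots before you commit cells, although they only confirm that liquid was deposited. A slightly raised rim is common. If a future batch looks white, grainy or persistently wet, check the drying and storage conditions and test one dish first.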